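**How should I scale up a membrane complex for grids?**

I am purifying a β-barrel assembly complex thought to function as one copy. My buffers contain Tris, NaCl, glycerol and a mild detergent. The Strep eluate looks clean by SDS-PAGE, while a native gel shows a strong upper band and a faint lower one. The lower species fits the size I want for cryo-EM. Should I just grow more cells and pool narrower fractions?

Complexes released into detergent can stick to each other through exposed surfaces, so a clean preparation may consist largely of pairs that never existed in the cell. If that explains your upper band, scaling up mostly makes more material to discard.

Split your next batch of membranes. Process half as before, and give the other half 200 mM arginine throughout extraction, washing and elution, with the pH readjusted. Leave arginine out of the sizing buffer for both. It probably weakens nonspecific contacts, and you should supply it from the start because rescue of formed dimers is unproven.

Concentrate both samples and compare them by blue-native PAGE. You want the lower band to gain at the upper band's expense, with every subunit still visible by SDS-PAGE. Settle on the lowest dose that gives mostly single copies.

The evidence is limited to a fungal SAM complex, so you may need another additive. Heat purified protein with candidates from 20 to 95 °C at 1 °C per minute, including buffer and water controls. Put those that delay aggregation or unfolding through the same split purification.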